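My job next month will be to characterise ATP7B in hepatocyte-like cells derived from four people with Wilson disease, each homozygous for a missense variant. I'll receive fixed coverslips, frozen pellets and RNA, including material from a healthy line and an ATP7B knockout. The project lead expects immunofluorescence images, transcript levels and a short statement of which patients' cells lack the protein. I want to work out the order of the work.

The difficult word is "lack". Convincing staining will show protein, but what would a dark coverslip show? The related pump ATP7A can be invisible in patient fibroblasts while giving a normal Western band. Whether ATP7B does that in liver-like cells is something I need to check before writing anyone down as null.

So the pellets matter most. I'll blot every unstained line with the healthy and knockout lysates on the same membrane, loading equal protein and probing for GAPDH as well. The knockout will tell me which band to believe.

Could the transcript levels save me the trouble? No, because an apparent missense change can cause exon skipping and leave no detectable protein without lowering total mRNA.

A normal band rules out protein loss, and I'll write "protein present, location unresolved". A weak or missing band sends me to the RNA, to quantify it and sequence RT-PCR products spanning the mutated exon alongside the healthy sample.

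I'll book the gel tank for the same week as the microscope and write the statement once I have read the blot.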